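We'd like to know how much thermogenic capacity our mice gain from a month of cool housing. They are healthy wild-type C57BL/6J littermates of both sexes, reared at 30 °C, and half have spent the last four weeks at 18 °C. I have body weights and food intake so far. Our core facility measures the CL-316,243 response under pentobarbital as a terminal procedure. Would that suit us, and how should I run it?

Yes, use the core's procedure. Pentobarbital becomes misleading when one group has body-wide sympathetic impairment, probably because those animals cannot sustain oxygen delivery under anesthesia. Such mice need to be recorded awake. Yours are healthy wild types with working nerves, hearts and lungs, so you can take advantage of the quiet traces that anesthesia provides.

1. Schedule the mice so that housing groups and sexes are balanced across chambers and times of day. Calibrate the gas analyzers and warm the chambers to 33 °C.
2. Weigh each mouse and give pentobarbital at the dose in your approved protocol. Confirm anesthetic depth and watch breathing throughout.
3. Record until energy expenditure (EE) is steady, and take that stretch as the baseline.
4. Inject CL at 1 mg/kg subcutaneously and record through the plateau while anesthesia remains adequate. Give a few mice saline instead to check for drift and injection effects.
5. Choose one plateau window for all animals. Calculate induced EE as the mean in that window minus the animal's baseline.
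6. Fit `induced EE ~ housing * sex + body mass`, and report the housing difference within each sex with its confidence interval.
7. Euthanize the mice, weigh their brown fat depots, and measure UCP1 and respiratory chain proteins. Express these per depot, because recruitment changes both the amount of tissue and its composition.
8. To confirm the tissue's contribution, digest fresh brown fat from littermates that received no CL. Measure oxygen consumption at baseline and after successive CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM), running groups side by side and then swapping chambers.

Expect a larger response in the cool-housed mice, since their sympathetic nerves have been recruiting brown fat for weeks. A short stay in the warm chamber will not undo that. You can read the difference in the usual way, as capacity gained through cold acclimation.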